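A virologist would naturally assume that a brighter reporter makes a better assay. However, giving reporter cells extra viral replication proteins can conceal the inhibition caused by a defective genome. The defective genome probably competes for those proteins, and the competition matters little once they are plentiful.

Hearing researchers face a similar pattern. Faint sounds emitted by the ear are used to assess its outer hair cells, yet in old mice these can remain almost normal after extensive cell loss, for unsettled reasons. In both fields, a strong signal fails to track the quantity of interest.

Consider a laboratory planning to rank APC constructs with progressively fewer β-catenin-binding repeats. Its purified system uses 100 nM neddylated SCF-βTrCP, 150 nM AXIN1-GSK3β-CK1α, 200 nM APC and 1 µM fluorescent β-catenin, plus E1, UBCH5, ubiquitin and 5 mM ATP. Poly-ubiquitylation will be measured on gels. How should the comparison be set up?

It is tempting to aim for the strongest signal here too. But the AXIN1-bound kinases, like the added replication proteins, keep output high largely regardless of the factor under test. Wild-type APC would add little, and constructs with real residual activity could be scored as inactive. Hair cells can be counted directly, whereas APC's activity has to be revealed by changing the reaction.

Slow phosphorylation with a partial dose of the GSK3 inhibitor CHIR-99021. Titrate 0 to 20 µM with matched DMSO, seeking the largest ratio of wild type to no APC while the latter remains measurable. Expect about sixfold near 5 µM at 30 minutes. Then run every construct and both references at that one dose, retitrating if ATP or kinase levels change.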